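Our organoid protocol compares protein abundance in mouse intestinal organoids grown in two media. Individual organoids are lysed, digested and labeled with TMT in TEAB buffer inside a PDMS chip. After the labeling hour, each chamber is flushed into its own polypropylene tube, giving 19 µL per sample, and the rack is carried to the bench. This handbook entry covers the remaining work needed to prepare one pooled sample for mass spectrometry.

Use the standard hydroxylamine quench, and then acidify as usual. Hydroxylamine followed by formic acid can cause bubbles and darkened channels when both are added inside PDMS, and that situation calls for an hour-long Tris quench. These samples are already in polypropylene, so neither reagent touches the chip.

1. Add 1 µL of 5% hydroxylamine to each tube, giving 0.25%. This consumes the remaining reactive TMT.
2. Vortex, spin briefly and leave for 15 minutes at room temperature. Tubes mix in seconds, so they need no extra mixing time.
3. Add 20 µL of 10% formic acid, giving 5%, to prepare the peptides for desalting. Leave the caps open briefly, since acidified bicarbonate can release a little carbon dioxide.
4. Combine the samples. Keeping them apart until now prevents one organoid's tag from labeling another's peptides.
5. Desalt on C18 to remove salts and reaction by-products.
6. After acquisition, search with TMT as a variable modification and report the fully labeled fraction, because a peptide with one tag may still have an unlabeled site.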